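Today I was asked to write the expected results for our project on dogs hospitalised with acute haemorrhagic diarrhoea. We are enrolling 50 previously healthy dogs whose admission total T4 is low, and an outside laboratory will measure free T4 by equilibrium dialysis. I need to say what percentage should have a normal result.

Most people would quote the familiar figure of over 80%, but that is lifted by sick dogs with normal total T4. For euthyroid dogs like ours, I should write 41% to 97%. Evidence is scant, laboratories disagree for unresolved reasons, and measurement conditions can change the answer greatly. I will check by requesting our laboratory's figures for comparably sick euthyroid dogs with low total T4 on the same kit. I will also schedule retesting after recovery, two to four weeks after discharge, because low free T4 during illness cannot establish hypothyroidism.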